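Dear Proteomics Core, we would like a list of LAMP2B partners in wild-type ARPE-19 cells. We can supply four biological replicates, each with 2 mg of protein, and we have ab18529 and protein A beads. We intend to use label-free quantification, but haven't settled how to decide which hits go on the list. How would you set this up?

Thanks for the details. Your bait shares most of its sequence with other proteins in the lysate. When a capture reagent takes several such proteins, their partner lists merge, and subtracting background cannot separate them. For you, LAMP2A partners such as CD63 and Alix could appear as weak LAMP2B hits. Shared luminal peptides wouldn't reveal the mixture.

Specifically, ab18529 can precipitate substantial LAMP2A, probably by recognising its related tail. This is known from only one human line, so please test your lot before submitting. Blot a pilot eluate with anti-LAMP2A ab18528. If LAMP2A is present, send parallel pulldowns from exon 9A knockout cells that retain LAMP2B. List proteins that persist there and disappear without LAMP2B. If you can only use wild-type cells, send an ab18528 pulldown too, treat hits favouring ab18529 as candidates, and leave shared hits unassigned.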